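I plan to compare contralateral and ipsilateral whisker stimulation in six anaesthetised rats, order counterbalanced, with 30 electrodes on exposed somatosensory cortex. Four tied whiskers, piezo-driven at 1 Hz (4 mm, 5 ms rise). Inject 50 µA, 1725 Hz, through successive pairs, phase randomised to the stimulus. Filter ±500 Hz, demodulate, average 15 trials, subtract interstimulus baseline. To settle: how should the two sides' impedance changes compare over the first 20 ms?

When cortical neurons are activated, ion channels open and let a little more of the applied current cross their membranes. Tissue impedance falls slightly, which appears as a change in the amplitude of the 1725 Hz carrier. The filter passes 1225 to 2225 Hz, excluding most of the evoked potential while keeping a time resolution of a millisecond or two.

Whisker input crosses the midline on its way from brainstem to thalamus and reaches the opposite barrel cortex in roughly 5 to 8 ms. Cortex on the stimulated side receives its input mainly through the corpus callosum, later and much more weakly, especially under anaesthesia.

The piezo fires on every trial, so could its pickup or vibration survive averaging and pass for a response? A drive with a 5 ms rise has most of its energy below a few hundred hertz, well outside the passband. Any pickup within the band meets the carrier at a random phase, so it averages down after demodulation. Vibration would have to move the electrodes on the cortex to modulate the carrier, and bending four whiskers transmits very little force to the skull or array. The same drive is also used on both sides, so a residue would tend to appear in both conditions, starting with the deflection and without a neural delay. It is not a plausible source of a delayed, focal response to one side only.

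I expect contralateral stimulation to give a clear, brief impedance decrease over barrel cortex, beginning at roughly 6 to 10 ms and peaking at roughly 10 to 15 ms. It will be small, of the rough order of 0.01 to 0.1% on the best-placed electrodes. Ipsilateral stimulation should give little or no detectable change in the first 20 ms, so the contralateral change should be clearly the larger across the six rats.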